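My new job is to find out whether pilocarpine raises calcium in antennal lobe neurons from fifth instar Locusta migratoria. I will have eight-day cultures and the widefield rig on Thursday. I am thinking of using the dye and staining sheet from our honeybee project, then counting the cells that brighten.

The bee sheet is a poor starting point. Several common AM dyes give hardly any usable cytosolic signal in cultured migratory locust neurons, so I could mistake indicator failure for indifference to pilocarpine. Cal-520 AM works in cultures like mine. I'll wash for 10 minutes in L15 with 10 mM HEPES, pH 7.3, then load at 8 µM in that medium for 90 minutes at 30 °C. Each run will finish with 5 µM calcimycin with calcium present, and I'll interpret only cells that this ionophore clearly brightens.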